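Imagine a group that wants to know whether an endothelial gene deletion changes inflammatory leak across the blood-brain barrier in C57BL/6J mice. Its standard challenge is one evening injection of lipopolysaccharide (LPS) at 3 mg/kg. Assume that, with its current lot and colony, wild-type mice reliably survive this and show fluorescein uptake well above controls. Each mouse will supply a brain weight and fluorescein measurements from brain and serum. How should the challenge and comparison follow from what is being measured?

Begin with how dye reaches the sample.

1. Fluorescein enters the blood and crosses into the brain. Over a fixed interval, the amount per gram of tissue, B, is roughly proportional to the barrier's leakiness, K, multiplied by the tissue's exposure to circulating dye.
2. When injection route and timing are the same for all mice, the amount per microliter of serum, S, stands in for that exposure. Thus B ≈ cKS, where c is a shared constant. Perfusion removes dye that would otherwise be counted from inside the vessels.
3. Dividing gives uptake, U = B/S ≈ cK, in microliters per gram.
4. The leak caused by LPS is then D = mean U with LPS − mean U with vehicle. The deletion's effect is D in mutants minus D in wild-type littermates.
5. The challenge must therefore make wild-type D stand clear of the noise while leaving the mice alive to be measured.

That last requirement is where one evening injection sometimes fails in C57BL/6 mice, with too little leak at 3 mg/kg and deaths at 5 mg/kg. A group in that position should try 2 mg/kg on two consecutive evenings, checking it against one injection because results differ among labs. Here, however, the standard challenge already gives reproducible, survivable leak with the same lot and colony. The requirement is met, and a second injection has nothing to fix.

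Give both genotypes the usual single 3 mg/kg dose or vehicle at the usual evening hour, under approved humane endpoints. After 24 hours, administer 100 µL of 100 mg/mL sodium fluorescein subcutaneously. Forty-five minutes later, anesthetize, obtain serum, perfuse and dissect. Calculate U for every mouse and compare D between the genotypes.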